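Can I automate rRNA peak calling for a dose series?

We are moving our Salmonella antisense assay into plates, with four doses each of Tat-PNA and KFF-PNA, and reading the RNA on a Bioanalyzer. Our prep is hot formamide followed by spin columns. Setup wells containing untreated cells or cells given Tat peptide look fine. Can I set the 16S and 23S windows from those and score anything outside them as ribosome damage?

Best answer: First check the prep on wells that received the actual conjugates. Tat-PNA treatment combined with hot formamide can make both rRNAs run at markedly different apparent sizes, and spin columns don't cure it. Gentle enzymatic lysis ahead of those same columns gives normal migration. Your setup wells would miss this, since unconjugated Tat isn't known to trigger it. Nor are KFF or RXR conjugates at 5 μM.

For each conjugate and dose, including scrambled versions, pool enough wells for two portions of roughly five million cells. Extract one your usual way. Stabilize the other with RNAprotect Bacteria, pellet it, and digest for five minutes at room temperature with 0.5 mg/mL lysozyme in TE (pH 8.0). Add 3.5 volumes of RLT and bring ethanol to 60%. Use miRNeasy columns for both, then overlay the traces on untreated controls.

If scrambled PNA also moves the peaks and lysozyme restores them, your script would be scoring the extraction. The effect is known from gels under narrow conditions, so confirm your chip results on a 6% polyacrylamide, 7 M urea gel.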